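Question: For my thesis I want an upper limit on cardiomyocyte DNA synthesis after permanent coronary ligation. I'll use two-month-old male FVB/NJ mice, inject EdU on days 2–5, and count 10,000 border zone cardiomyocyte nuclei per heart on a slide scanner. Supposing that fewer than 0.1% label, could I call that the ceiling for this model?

Best answer: A ceiling taken from the opening days assumes that everything able to respond does so promptly. Whatever needs longer is counted among the failures. Certain Toxoplasma mutants that survive a drug, for instance, can be scored as dead at one week because they haven't yet grown enough to leave visible holes in a cell layer.

Your cardiomyocytes would be written off just as prematurely, and the large count would only make a low answer precise. Their DNA synthesis tops out near days 12–15, about ten or more times above what first-week dosing detects. Shift your injections to those four days, at 200 µg daily, and harvest on day 17. Expect around 0.5% in the border zone, and score the infarct zone separately, because it reaches about 2%.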